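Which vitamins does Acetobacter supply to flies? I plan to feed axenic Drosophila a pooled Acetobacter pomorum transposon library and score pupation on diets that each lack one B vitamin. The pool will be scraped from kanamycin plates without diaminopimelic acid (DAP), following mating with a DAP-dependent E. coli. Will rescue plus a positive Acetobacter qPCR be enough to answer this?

You also need to look for E. coli, which that qPCR misses. It can appear in stool DNA of germ-free mice fed similarly selected Bilophila libraries, so your flies deserve a check. Plate the inoculum and fly homogenates with and without DAP, under conditions you have confirmed exclude Acetobacter. Include the donor as a positive control and test colonies for a donor marker. If both are negative, proceed and state your detection limit. Otherwise, report a mixed exposure and repeat each rescue with pure Acetobacter before naming it as the supplier.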